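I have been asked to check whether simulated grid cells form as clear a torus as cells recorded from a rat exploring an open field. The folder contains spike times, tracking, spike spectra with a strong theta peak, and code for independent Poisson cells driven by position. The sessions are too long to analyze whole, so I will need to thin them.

That theta peak has no counterpart in the model. The rat's busiest moments are probably reliable oscillation crests, while the model's are flukes. Random thinning would therefore largely hide the recorded torus and help the simulated one, and keeping the busiest vectors would do the reverse. My main analysis will apply both rules to both datasets, using equal numbers of movement samples. I'll also run both on a control whose rates share one rectified, mean-one sum of cosines at the recorded frequencies. If the winner changes with the rule, I'll report exactly that.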